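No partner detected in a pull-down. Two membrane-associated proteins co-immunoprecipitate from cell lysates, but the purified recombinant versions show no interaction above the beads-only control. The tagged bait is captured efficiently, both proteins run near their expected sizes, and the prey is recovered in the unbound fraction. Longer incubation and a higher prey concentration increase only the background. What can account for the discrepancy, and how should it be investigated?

Most likely the interaction needs a membrane, which concentrates and orients both proteins and may supply a specific lipid. Lysates retain lipids that purification removes. Repeat the experiment without detergent on liposomes resembling the native membrane, using about 1 mM lipid and 0.5 to 1 µM protein. Restore any anchor deleted for purification, even if a related protein works without its own, since a truncated protein can fold well yet lose activity at membranes. Read out by flotation, or by FRET or crosslinking if both proteins bind liposomes independently.

The next possibilities are a bridging partner or a missing modification, such as phosphorylation or lipidation. The quickest test is to add prey-depleted lysate to the purified pair. Rescue suggests a missing factor, which mass spectrometry of the co-immunoprecipitate can identify. If only proteins purified from mammalian cells bind, suspect modification or folding, and test phosphatase sensitivity. For GTPases, load the appropriate nucleotide.

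Correct size on a gel doesn't establish folding or an accessible binding site, so check gel filtration profiles, move the tag and test a known partner. If either protein has a short terminal anchor, check its intact mass, as a gel can miss clipping during production. Weak complexes can also dissociate during washing, so measure prey depletion from the supernatant using excess bait.

Check the original result too, since proteins can co-precipitate merely by sharing a membrane fragment. Clear the lysate at 100,000 g, add nuclease, and include a bait-free control and an unrelated protein from the same membrane. If reconstitution still fails, test proximity by crosslinking in intact cells.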